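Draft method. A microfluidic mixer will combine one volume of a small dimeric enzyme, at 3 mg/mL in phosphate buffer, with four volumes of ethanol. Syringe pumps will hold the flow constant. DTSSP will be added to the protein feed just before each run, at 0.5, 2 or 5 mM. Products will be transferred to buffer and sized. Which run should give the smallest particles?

Comments. Variable mixing would normally be the concern, but the pumps keep it alike across runs. Look instead at the overlap between building a structure and locking it. While clusters are still colliding, a reagent that ties them together can add to their size, probably by preventing them from parting.

Your feed carries that reagent straight into the precipitation. In stirred desolvation of a small tetramer, diameter rises with DTSSP, so I suspect that 0.5 mM will beat 5 mM, and that all three will miss the smallest attainable size. A chip and a dimer may behave differently, so include the run that would tell you:

1. Pass protein through the mixer with no DTSSP, at the same flow and ethanol ratio.
2. Collect at 15,000 × g for 15 minutes and sonicate into amine-free buffer.
3. Fix with 5 mM DTSSP for one hour at 4 °C, then quench with 30 mM Tris.
4. Check recovery, since unfixed cores may dissolve.
5. Size replicates of all four conditions in one buffer. If the trend carries over, the late-fixed particles should be smallest, and that is the route to adopt.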